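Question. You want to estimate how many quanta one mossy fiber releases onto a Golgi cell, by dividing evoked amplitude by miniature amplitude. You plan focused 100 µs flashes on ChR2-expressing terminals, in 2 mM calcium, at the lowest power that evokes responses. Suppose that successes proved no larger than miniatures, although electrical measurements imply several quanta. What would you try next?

Model answer. The output is being counted while its source is barely driven. Under such conditions, a small output may reflect the drive and say little about the source's normal performance.

Here, weak photocurrent probably depolarizes the terminal too slowly for normal calcium entry. Successes can shrink to about 40% of unitary size, making a multiquantal connection seem to release just one vesicle.

Since light need not trigger all-or-none release, I would next vary pulse energy. Not every laboratory finds this effect, so it needs testing with 80–100 trials per level. If it is responsible, successes should grow, arrive earlier and lose their jitter. That initial growth need not mean a second fiber, although another step after the plateau would be suspicious. I would calculate quantal content at the start of each terminal's plateau, after confirming that shifting the small spot by one diameter eliminates the response.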